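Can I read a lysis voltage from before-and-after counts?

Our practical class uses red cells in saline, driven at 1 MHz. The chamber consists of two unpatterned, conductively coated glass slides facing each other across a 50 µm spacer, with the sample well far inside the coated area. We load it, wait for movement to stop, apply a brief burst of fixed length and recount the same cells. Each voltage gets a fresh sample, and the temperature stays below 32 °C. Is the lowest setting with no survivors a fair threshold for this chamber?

Yes, your counts answer the question. Tests on stationary cells become misleading when the field has weak spots that cells can move into. That happens over interdigitated electrodes in saline near 1 MHz, where negative dielectrophoresis pushes cells from the edges to the electrode centres. Such chips need testing under flow.

Your electrodes are continuous plates facing each other, and the sample is far from their borders. The applied field is essentially uniform, so cells have no sheltered position to reach. Adding a pump would not carry them through any stronger field.

Continue using fresh samples and identical bursts. Calculate the lysed fraction as one minus the intact count afterwards divided by the intact count before, always allowing the same delay. Include an unpowered control, take smaller voltage steps near complete lysis, and repeat the deciding settings. Your temperature is comfortably below the roughly 50 °C at which red cells begin to deform.

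Report the lowest consistently successful voltage with the gap, frequency, buffer, burst length and number of cells counted.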